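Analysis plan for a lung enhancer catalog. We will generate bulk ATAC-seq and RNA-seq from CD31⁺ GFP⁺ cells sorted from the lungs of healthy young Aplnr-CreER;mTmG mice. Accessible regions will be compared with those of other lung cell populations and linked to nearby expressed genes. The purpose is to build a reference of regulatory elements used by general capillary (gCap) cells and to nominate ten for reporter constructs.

The catalog will be described as gCap-enriched Aplnr-lineage endothelium. Besides gCap cells, the driver labels arterial and venous subsets, amounting to about 4% of labeled cells in sections. A peak absent from the comparison populations could therefore come from those vessels. Expression of Gpihbp1 or Npr3 will not count as evidence of purity, because the labeled venous subset expresses both.

Cell of origin matters most for the nominated elements. We will locate their linked transcripts in reporter sections from healthy mice of the same age, identifying veins and arteries by anatomy together with Slc6a2 and αSMA staining. Elements linked to genes confined to those vessels will be dropped.

We will also pilot CD157⁻ and Kit-high gates as candidate ways to reduce carryover, adopting them only if measured purity improves with acceptable gCap yield.

The ten constructs will be drawn from strong peaks whose linked genes are expressed in GFP⁺ alveolar capillaries, with priority for peaks that persist under any gates we validate.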